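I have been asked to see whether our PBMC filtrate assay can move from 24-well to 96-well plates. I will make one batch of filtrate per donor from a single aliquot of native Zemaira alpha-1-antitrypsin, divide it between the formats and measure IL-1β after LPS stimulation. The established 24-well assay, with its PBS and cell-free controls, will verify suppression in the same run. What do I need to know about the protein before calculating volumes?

Could the reagent masquerade as a plate effect? It could if one format got native Zemaira filtrate and the other got filtrate made with Prolastin or an oxidized aliquot, since those lack detectable suppression even at equal milligrams.

But I am splitting the very same material between plates, and the larger wells confirm that it is active that day. That leaves concentration as the only number I need. I will calculate the volume for 4 mg/ml, incubate for 30 minutes, filter at 3 kDa and compare the formats.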